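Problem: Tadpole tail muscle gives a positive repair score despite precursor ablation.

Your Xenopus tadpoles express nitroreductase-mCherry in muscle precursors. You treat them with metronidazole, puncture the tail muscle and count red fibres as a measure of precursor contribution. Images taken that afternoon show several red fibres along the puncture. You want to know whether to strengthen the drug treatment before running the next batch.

Probable cause: The punctured fibres may have absorbed mCherry released by dying precursors. They would then be red without any fusion, making a successful ablation look incomplete. This explanation is inferred from timing and conditions in larval zebrafish, so check it in tadpoles before changing the dose.

Check: Prepare drug and vehicle groups, each with punctured and intact muscle. Collect 3D stacks of the same regions after treatment but before puncture, a few hours afterwards, and daily for about three days, at fixed settings. Suspect uptake when colour appears within hours, only at wounds in ablated animals, and then fades. Neither control will reproduce it, because it requires both ablation and injury.

Remedy: Exclude these transient fibres and any that were red beforehand, and report both numbers. Count only fibres that gain lasting label in the repair window set by your vehicle tadpoles. Judge the dose by counting intact mononucleate precursors against vehicle, leaving out fast-moving, debris-laden phagocytes. Compare with an independent reporter, since cells lacking the transgene survive unseen.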